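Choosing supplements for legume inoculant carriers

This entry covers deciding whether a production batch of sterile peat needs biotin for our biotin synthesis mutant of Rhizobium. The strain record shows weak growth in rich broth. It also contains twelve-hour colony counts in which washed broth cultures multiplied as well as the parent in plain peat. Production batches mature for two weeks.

1. Postpone the recipe decision. Internal biotin can sustain a few doublings, and weak broth growth does not prove it is gone.
2. Pre-grow both strains in defined medium with ample biotin and with a yield-limiting dose that preserves viability. This isolates the effect of reserves.
3. Inoculate peat with and without biotin, because rescue ties failure to the vitamin.
4. Count throughout maturation, since plateaus can come late.
5. Supplement if depleted mutants keep pace only with biotin. Rely on this result, because evidence for carryover comes from another organism and cofactor.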